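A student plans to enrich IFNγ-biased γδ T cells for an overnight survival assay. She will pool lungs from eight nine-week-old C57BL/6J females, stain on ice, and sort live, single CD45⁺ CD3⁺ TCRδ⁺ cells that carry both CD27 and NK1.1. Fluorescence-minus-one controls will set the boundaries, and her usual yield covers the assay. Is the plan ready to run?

The plan infers function from surface labels. Such inferences can fail when a label is taken beyond the animals in which it was characterised, because other populations may bear it there. In FVB/n mice, NK1.1 is higher on CD27⁻, IL-17-biased cells, including lung Vγ6⁺ cells, so IFNγ producers should be enriched by CD27 without an NK1.1 requirement.

Her mice, though, are C57BL/6J, the background in which NK1.1 does favour CD27⁺, IFNγ-biased cells. The marker is being used where its meaning is established, and she asks only for enrichment. She should run the sort as written, collect the CD27⁺ NK1.1⁺ fraction, and plate it for the survival assay.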